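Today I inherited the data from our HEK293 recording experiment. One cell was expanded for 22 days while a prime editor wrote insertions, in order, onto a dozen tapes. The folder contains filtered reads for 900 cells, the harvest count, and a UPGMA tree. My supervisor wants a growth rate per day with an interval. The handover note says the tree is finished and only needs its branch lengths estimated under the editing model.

That "finished" tree came from clustering, and nothing independent confirms its branching order. Some cells are probably misplaced. Since an ancestor can have only the initial run of edits its descendants all share, one stray cell could strip a whole clade's ancestor nearly bare. If I forbid rearrangements, the model may respond by packing divisions near the beginning. That mechanism is unproven, but re-dating such a tree can give over twice the real growth rate, so I won't follow the note.

First, I'll set up SciPhy in BEAST 2 to sample trees and times together. It needs a separate editing rate per tape, unequal insertion probabilities, and the origin pinned at 22 days. I should reserve roughly two weeks. A random subset would be quicker but less precise.

If I can't get the machine time, I'll make sure the UPGMA distances account for edit order, stretch each branch by 22/root height, and fit a birth-death-sampling model to exactly those times. I'd have to flag that the dates could lean early and that the interval ignores doubt about the tree.

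Next comes the sampling fraction. Entering 900/N from the harvest count N feels natural, but it can skew growth, perhaps because the cells surviving filtering aren't a uniform draw. I'll estimate it as an effective parameter and run the fixed version alongside.

The number to hand over is r, birth minus death, with its interval. It is identifiable even though birth, death and sampling individually aren't.

Before sending it, I'll ask whether exp(22r) is near N and whether ln(2)/r resembles our line's doubling time. If I try time-varying growth, both questions still apply, because an absurd early burst could reach the right total.

This guidance rests on little evidence, so my errors could differ. I'll also inspect how full the tapes are, since early saturation or drifting editing rates could undermine rescaling.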